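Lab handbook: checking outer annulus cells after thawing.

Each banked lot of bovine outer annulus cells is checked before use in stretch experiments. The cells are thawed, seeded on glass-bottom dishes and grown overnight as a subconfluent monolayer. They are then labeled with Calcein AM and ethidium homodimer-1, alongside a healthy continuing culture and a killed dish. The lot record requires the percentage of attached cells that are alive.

Stain these dishes directly. In pieces of outer annulus, dense matrix can keep calcein from labeling live cells while ethidium still marks dead ones, which calls for collagenase pretreatment. These cells form a monolayer exposed to the dye solution, so that barrier is absent and the ordinary reading holds.

1. Rinse gently with serum-free medium, because serum esterases can cleave Calcein AM outside cells and raise background.
2. Add both dyes at the kit's concentrations for adherent cells and incubate for the recommended time. Cover the dishes to limit bleaching.
3. Set exposures using the healthy and killed dishes, then keep them fixed. Healthy cells alone provide too few red nuclei to set that channel reliably.
4. Image at least three fields per dish promptly, choosing positions beforehand to avoid favoring attractive areas.
5. Calculate 100 × green/(green + red). Record it as viability of attached cells, because rinsing removes floaters.
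6. Accept the result if the healthy dish is mostly green and the killed dish is red. A low value then reflects real death in that lot.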